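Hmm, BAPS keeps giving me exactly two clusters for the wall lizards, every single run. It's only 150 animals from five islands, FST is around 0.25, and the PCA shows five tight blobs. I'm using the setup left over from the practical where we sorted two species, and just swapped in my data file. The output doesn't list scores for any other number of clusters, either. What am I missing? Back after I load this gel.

The practical's setup has almost certainly left BAPS in fixed K mode with K set to 2, which explains why no other scores appear.

- Turn off fixed K clustering in the Tools menu, or remove that setting if you use a script.
- Rerun clustering of individuals, entering several upper bounds, such as 10 10 10 15 15 15, and save under a new name.
- Check that the output now lists 150 animals and probabilities for the number of clusters.

With that FST and PCA, I'd expect five. If you still get two, start a fresh session and load your raw genotypes, making sure the upper bound isn't 2 and you aren't reopening the practical's preprocessed file. Redo any admixture analysis afterwards, as it inherits the clusters.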